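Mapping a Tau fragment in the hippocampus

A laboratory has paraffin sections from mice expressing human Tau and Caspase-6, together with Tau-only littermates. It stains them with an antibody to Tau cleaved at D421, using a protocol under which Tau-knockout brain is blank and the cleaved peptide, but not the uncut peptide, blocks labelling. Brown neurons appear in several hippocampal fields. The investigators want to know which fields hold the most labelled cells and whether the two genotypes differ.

Score the sections in the ordinary way. Cleavage-site staining misleads when the antibody binds something else in tissue. Tau-C6g, directed at the D13 cut, does this in paraffin sections, labelling even mouse brain that lacks its epitope. That question is better taken to a denaturing blot with digested recombinant Tau as a standard. Here the antibody recognizes a different site, D421, and has passed both tissue and peptide controls under the conditions in use. Homogenizing the brain would only sacrifice the anatomical detail being sought.

Choose sections at matched levels, stain both genotypes together, and code the slides. Outline each hippocampal field and count labelled neurons using one threshold throughout. Divide each count by the area examined, then average the sections to obtain one density per field for each mouse. Compare genotypes with the animal as the unit of analysis, keeping the established controls in every staining run.

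Report the result as the distribution of D421-cleaved Tau. The conclusion applies to that site alone, since cleavage elsewhere in Tau needs its own validated assay.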